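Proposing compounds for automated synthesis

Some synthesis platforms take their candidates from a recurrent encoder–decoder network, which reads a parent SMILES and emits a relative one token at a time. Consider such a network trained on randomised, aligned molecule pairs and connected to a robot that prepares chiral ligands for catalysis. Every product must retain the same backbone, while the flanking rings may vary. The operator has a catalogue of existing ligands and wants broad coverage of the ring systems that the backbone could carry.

Place the backbone at the beginning of each parent string. Alignment gives training partners similar openings, and a network that emits tokens from left to right is thought to carry that habit into generation, conserving what comes first. The reasoning depends on the training pairs and the direction of decoding. A default canonical export, or a random choice of root, frequently leads with a flanking ring and leaves the backbone open to alteration.

To prepare a parent, locate its backbone atoms with a substructure query. Permute the numbering many times using RenumberAtoms in RDKit, and write each permutation with canonical=False. The _smilesAtomOutputOrder property shows where the matched atoms fall. Accept a string in which they lead or, where branching prevents an unbroken run, one in which they finish earliest. A backbone root alone does not guarantee either. Use one accepted string per parent, as the value of dividing the budget among several is unknown.

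Where the software permits, initialise the output with the leading backbone tokens. This requires no retraining and offers a modest further benefit. Inspect the prefix for trapped substituents and closed attachment points, and omit it if backbone changes are acceptable.

Generate by multinomial sampling at temperature 1.2, abandoning partial strings that can no longer be valid. Coverage can still be growing after thousands of outputs per parent.

Assess the run by reducing catalogue and outputs to Bemis–Murcko scaffolds. A parent's recall is the number of distinct catalogue scaffolds generated divided by the number in the catalogue, with its own removed from both. State the mean across parents and, separately, their pooled recovery.

The evidence is slight and may not extend to every architecture. Before committing the robot, run a few parents in canonical, randomly rooted, backbone-first and forced-prefix form, with both sampling and beam search at the working budget. Backbone retention and recall should improve together. Networks trained solely on canonical SMILES should continue to receive canonical inputs.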